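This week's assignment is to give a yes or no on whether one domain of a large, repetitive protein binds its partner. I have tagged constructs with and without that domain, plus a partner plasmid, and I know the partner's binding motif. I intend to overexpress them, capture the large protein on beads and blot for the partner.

The natural first move is to answer no if the deletion still binds. But overexpressed talin1 recovers more Caskin2 from COS-7 cells without its R8 domain, which binds Caskin2 directly. My protein need not follow suit, but if it does, that answer would be wrong.

I will divide partner signal by captured bait and include tag-only and motif-disabled controls. A loss supports a contribution. If binding stays or rises, I will look for other sites and test the purified domain against both partner versions before answering.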